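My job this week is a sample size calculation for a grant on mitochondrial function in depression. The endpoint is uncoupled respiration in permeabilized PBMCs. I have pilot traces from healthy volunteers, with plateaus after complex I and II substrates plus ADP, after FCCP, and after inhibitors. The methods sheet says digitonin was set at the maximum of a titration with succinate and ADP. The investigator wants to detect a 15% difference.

Before I borrow a mean and variance, I need to know that this pilot measured capacity. That titration is biphasic in PBMCs, and its maximum is an overdose that suppresses uncoupled respiration. I could end up powering a comparison of detergent sensitivity.

First I will subtract the inhibitor residual and divide each uncoupled rate (E) by its ADP-stimulated rate (P). Healthy cells should give about 1, so I will flag E/P or P/E under 0.8. True electron transfer capacity cannot be below P. Once oligomycin and FCCP overshoot are excluded, a low E points to digitonin.

Dropping flagged runs would not repair the dose. I will request full runs on healthy cells at 2, 3, 4, 5 and 6 µg/million cells, with the planned delay after collection. We need the dose where E and P agree and both stay high, since too little limits P and a large excess lowers both.

From a pilot at that dose, I can calculate about 16 × (SD/difference)² people per group, for 80% power at a two-sided 5% level.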